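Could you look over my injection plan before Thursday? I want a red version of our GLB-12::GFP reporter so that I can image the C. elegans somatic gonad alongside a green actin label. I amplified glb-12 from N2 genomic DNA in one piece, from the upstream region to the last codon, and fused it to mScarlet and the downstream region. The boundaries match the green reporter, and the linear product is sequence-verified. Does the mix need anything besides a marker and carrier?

A quick answer that every glb-12 construct needs extra intron fragments would send you off to make three unnecessary PCR products.

The concern applies when a cDNA, sensor or recoded gene replaces the genomic coding region. The glb-12 flanks drive somatic gonad expression only with the native introns present, and synthetic introns cannot stand in for them. In that case, you would co-inject the missing introns as short PCR products at 2–6 ng/µL each.

You amplified the gene in one piece from genomic DNA, however, so all four introns are already in place. Go ahead with your ordinary mix.

Use the concentration that worked for the green reporter, add a marker that will not obscure the gonad, and bring the total up with carrier as usual. Establish several lines and image at least ten animals, comparing the somatic gonad directly with that of the green strain. Expect some animals to lack signal in some cells because arrays are mosaic, and choose those with clear expression for your actin imaging.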